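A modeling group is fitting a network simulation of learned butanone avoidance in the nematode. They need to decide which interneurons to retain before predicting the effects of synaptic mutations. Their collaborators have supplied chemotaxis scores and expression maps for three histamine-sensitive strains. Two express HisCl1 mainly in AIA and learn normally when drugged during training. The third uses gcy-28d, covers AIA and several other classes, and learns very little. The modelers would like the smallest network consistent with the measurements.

The customary choice is to trust the most selective strains and delete AIA. That assumes every contributing neuron is individually indispensable.

Let A equal 1 when AIA works, and let P equal 1 when possible partners work, with 0 meaning silenced. If either suffices, learning is

L = 1 − (1 − A)(1 − P).

Selective silencing sets (A, P) to (0, 1), giving L = 1. Broad silencing sets (0, 0), giving L = 0. But a model without AIA, L = P, predicts exactly the same outcomes. Only (1, 0) separates them.

To create that state, have the collaborators keep the gcy-28d strain and knock down HisCl1 in AIA, using equal concentrations of sense and antisense plasmids under the long ins-1 promoter. Parallel knockdown of GFP checks cell specificity. Measure L as naive minus trained chemotaxis on histamine, divided by that difference without histamine.

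If L rises toward 1, retain AIA with an unidentified parallel partner. Until then, do not prune it. Because redundancy is unproven, also fit a version in which the selective drivers silence AIA incompletely.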